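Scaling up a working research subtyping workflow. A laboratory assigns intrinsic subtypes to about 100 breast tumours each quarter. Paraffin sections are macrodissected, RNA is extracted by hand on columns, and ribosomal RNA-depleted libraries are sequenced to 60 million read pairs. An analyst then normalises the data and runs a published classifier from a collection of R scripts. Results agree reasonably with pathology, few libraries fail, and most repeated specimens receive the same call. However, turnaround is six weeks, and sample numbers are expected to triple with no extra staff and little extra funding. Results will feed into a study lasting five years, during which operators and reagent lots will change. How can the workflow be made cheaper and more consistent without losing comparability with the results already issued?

I would keep the library chemistry, sequence less deeply and automate, which best protects comparability.

1. Downsample existing data to 10, 20 and 30 million pairs, and adopt the lowest depth that preserves calls.
2. Lock the scripts in a container with fixed centring values and quality thresholds, confirming that it reproduces issued results.
3. Move to bead extraction and library preparation on a shared robot, batching about 48 samples fortnightly.
4. Run 50 to 60 previous specimens, spanning all subtypes, through the new process. Require agreement comparable to your existing repeats.
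5. Include reference RNA in every batch, and overlap reagent lots.

If library costs remain too high, a targeted panel such as nCounter is the fallback, although it sacrifices transcriptome-wide data and needs its own bridging study.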